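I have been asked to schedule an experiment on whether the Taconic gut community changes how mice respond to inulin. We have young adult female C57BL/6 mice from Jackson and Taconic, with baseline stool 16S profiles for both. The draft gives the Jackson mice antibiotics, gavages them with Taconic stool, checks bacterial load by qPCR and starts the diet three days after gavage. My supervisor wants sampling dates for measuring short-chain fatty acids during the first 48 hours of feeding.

Those measurements only answer our question if the donor community is present when feeding starts. Gavage takes about a week, so I would be feeding an incomplete community. Living with a donor gets recipients close in about a day.

I will give ampicillin (1 g/L), neomycin (1 g/L) and vancomycin (0.5 g/L) in drinking water for seven days, then plain water for one. Each recipient then joins one untreated, age-matched Taconic female in a fresh cage with autoclaved supplies. I will sample on days one and three, start inulin on day three and collect for fatty acids on days four and five. Donors will stay in every group and share the diet, since stability after separation before two weeks is unknown.

The qPCR cannot confirm transfer, because load rebounds within days anyway. I need sequencing to show donor variants gained and native ones lost, against both untreated colonies and antibiotics-only mice, with weekly checks afterwards.

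If we later reverse the transfer, I will pilot that separately. Gavage can fail in one direction, and co-housing may not rescue it.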